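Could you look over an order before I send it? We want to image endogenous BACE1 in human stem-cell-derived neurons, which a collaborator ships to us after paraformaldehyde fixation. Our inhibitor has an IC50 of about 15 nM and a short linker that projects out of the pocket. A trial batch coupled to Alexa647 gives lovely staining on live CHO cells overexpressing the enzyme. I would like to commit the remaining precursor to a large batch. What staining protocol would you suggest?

Hold the large order and make a little Alexa488 conjugate first. Your 15 nM describes the unlabeled compound. Adding a dye of comparable size creates a new ligand, wherever the linker points, and Alexa647 can leave it a hundredfold weaker than a sulfonated rhodamine would. Live overexpressing cells may still light up with a probe that fails on fixed neurons.

Run the parent and both conjugates in one inhibition assay, including wells with probe alone so that its fluorescence is not mistaken for activity. Confirm binding separately, for instance by a slow component in fluorescence correlation spectroscopy after adding enzyme. My dye preference has only a small evidence base, so let these measurements guide you.

Then try each on spare fixed, permeabilized neurons at 100 to 300 nM for 15 minutes at room temperature. A pH 7.4 buffer is fine. Signal should vanish with a 2 µM unlabeled inhibitor pretreatment and in knockout cells. Have your collaborator stain unfixed neurons too, and if only those work, try labeling before fixing. Scale up whichever conjugate passes.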